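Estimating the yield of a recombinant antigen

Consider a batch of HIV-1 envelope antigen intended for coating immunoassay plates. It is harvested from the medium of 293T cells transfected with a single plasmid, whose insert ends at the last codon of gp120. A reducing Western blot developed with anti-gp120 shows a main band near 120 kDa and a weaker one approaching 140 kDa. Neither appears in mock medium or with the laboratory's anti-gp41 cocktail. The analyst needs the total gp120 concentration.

Both bands can be counted as gp120. A doublet of this kind calls for caution when cells express full-length Env, because uncleaved gp160 can run near 140 kDa and may go undetected by an anti-gp41 cocktail. In that setting, the upper band is tested with an antibody to the membrane-proximal external region. Here, however, the coding sequence stops before gp41. The cells cannot make gp160, and such an antibody would have nothing to find. Variable glycosylation is the ordinary explanation, since glycans contribute about half the mass of gp120.

Proceed with standard densitometry. Load several dilutions of the medium beside a dilution series of purified gp120, preferably from the same strain. Acquire an unsaturated image, draw one region around both bands, and subtract the local background. Read the amount from the linear part of the standard curve, then correct for dilution and the volume loaded. Report the result as approximate total gp120, with a note that it migrates heterogeneously. A cleaved fraction does not apply to this construct.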